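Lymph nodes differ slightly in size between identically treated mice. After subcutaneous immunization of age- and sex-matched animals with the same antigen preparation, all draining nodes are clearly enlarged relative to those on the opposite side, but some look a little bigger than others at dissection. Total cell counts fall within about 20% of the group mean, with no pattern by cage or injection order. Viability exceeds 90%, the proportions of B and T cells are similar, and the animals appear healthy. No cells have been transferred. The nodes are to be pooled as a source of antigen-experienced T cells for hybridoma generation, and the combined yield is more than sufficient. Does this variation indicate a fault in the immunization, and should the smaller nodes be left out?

No, this is normal biological variation, and all the draining nodes should be pooled.

- Enlargement relative to the opposite side indicates that every animal responded to the injection.
- Counts within 20% of the mean are consistent with ordinary differences in drainage, starting node size and recovery at dissection.
- Size is a poor guide to antigen-specific T cell content, because much of the swelling reflects recruited bystander cells. Excluding smaller nodes would only discard potentially useful clones.

The pool can proceed to restimulation and fusion as planned. Surplus cells are worth freezing in case a second fusion is needed.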